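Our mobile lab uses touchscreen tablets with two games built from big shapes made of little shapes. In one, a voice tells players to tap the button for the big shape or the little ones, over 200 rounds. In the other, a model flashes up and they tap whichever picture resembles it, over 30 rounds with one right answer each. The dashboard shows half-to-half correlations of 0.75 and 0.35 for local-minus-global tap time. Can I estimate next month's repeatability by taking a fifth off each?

No. An equal discount preserves the dashboard's order, and next month's order could be the opposite.

Look at what the games ask. The voice directs attention to a level, and bias measured that way tends to repeat at just 0.3-0.4. Passing states probably affect all rounds together, which makes the halves agree. The picture game leaves the level open, and such scores can repeat near 0.7, timed ones included.

Don't treat its 0.35 as a limit. That corrects to about 0.52, but with only seven or eight taps per level in each half, it is a shaky estimate.

These expectations are less certain for shapes and tapping, especially the matching figure, so check on your tablets:

1. Have the same people play both games a month apart, and correlate their scores to get r.
2. Convert each visit's half-to-half correlation h to R = 2h/(1+h).
3. Estimate the underlying stability as r/√(R₁R₂), resampling players for intervals.

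If the picture game's r reaches or beats its low h, give it more rounds. If the voice game's stability is poor, more rounds won't rescue it.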